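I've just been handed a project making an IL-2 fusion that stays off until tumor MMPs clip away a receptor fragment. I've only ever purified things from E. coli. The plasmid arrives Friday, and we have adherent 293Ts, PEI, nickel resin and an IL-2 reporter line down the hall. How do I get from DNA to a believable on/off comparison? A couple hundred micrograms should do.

Secrete it from the 293Ts, purify it on nickel, and compare cut and uncut protein on the reporter cells. Allow two to three weeks. Before Friday, confirm that the construct has a signal peptide and His tag, start expanding cells, and order recombinant IL-2, the matching MMP and a version with a noncleavable linker of the same length.

1. Make an endotoxin-free maxiprep. Borrow a tissue culture regular for your first session, and test expression in one well by anti-His Western. Look for cleaved fragments too, since 293Ts make their own MMPs. How much they cut varies between labs and linkers. If it's clipped, add a nontoxic dose of the MMP inhibitor marimastat from transfection to harvest, expecting only partial protection.

2. Transfect ten 15 cm dishes at 70 to 80% confluence. Per dish, mix 25 µg DNA and 75 µg PEI in 2 mL Opti-MEM, wait 15 minutes and add dropwise.

3. Next morning, change gently to 20 mL Opti-MEM, since serum brings proteases and albumin. Collect the medium three days later, or sooner if you saw clipping. At a plausible 1 to 5 mg/L, you'll have enough.

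4. Spin, filter, and adjust to pH 8 with 300 mM NaCl and 10 mM imidazole. Bind to 0.5 mL resin for two hours at 4 °C, wash with 20 mM imidazole and elute with 250 mM. If medium interferes with binding, dialyze it first.

5. Exchange into Tris-buffered saline, removing any marimastat, and freeze aliquots. Run SEC if you can, and check a reducing gel, because just 1% free IL-2 caps your window near 100-fold.

6. Digest 10 to 20 µg with active MMP at about 1:50 enzyme to substrate by moles, in Tris-buffered saline with 10 mM calcium chloride at 37 °C. Start with two hours and confirm completion by gel. Proenzyme needs activating first. Incubate a mock sample alongside.

7. Test cut, mock and recombinant IL-2 in triplicate, using twelve fourfold dilutions from 100 nM. Include enzyme alone, with any activator.

Report the EC50 ratio across three runs, ideally with two preps. Cut protein should approach IL-2's potency, though the released receptor fragment may still inhibit somewhat. The noncleavable version is your best extra control, as it reveals unmasking during production or the assay, where a 293-derived reporter could also cut the linker. If your mock sample stays much more active than this control, consider 293Ts lacking MMP-2, -11, -15, -16 and -17, which take weeks or more to make.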